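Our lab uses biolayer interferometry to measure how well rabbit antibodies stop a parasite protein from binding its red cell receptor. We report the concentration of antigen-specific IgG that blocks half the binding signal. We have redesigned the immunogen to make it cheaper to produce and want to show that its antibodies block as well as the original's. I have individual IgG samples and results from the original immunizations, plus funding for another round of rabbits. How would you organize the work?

The usual plan is to give every new rabbit the redesign and run the old IgG on neighboring sensors. That controls instrument variation, but the immunogens remain confounded with the cohorts that received them. Potency per microgram can differ two- to threefold between identically vaccinated cohorts, and that difference travels with the antibodies onto any instrument. The figure rests on limited growth inhibition data, so step 7 checks it for your assay.

1. Randomize a single batch of rabbits among the redesign, the original immunogen on its original regimen, and negative controls. This matters most. Use one facility, the same period, and equal delays between final dose and bleed.
2. Set an equivalence margin beforehand. Choose n rabbits per group so that t × s × √(2/n) is well below its logarithm, where s is the between-rabbit standard deviation of log half-blocking concentration and t is Student's critical value.
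3. Quantify all samples in one ELISA campaign against tag-free antigen. Convert units to mass by regression against affinity-purified specific IgG.
4. Titrate each rabbit's purified IgG, spreading groups evenly over sensors and runs. Include the old samples individually as their own group.
5. Multiply total IgG by each animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate 50% blocking. Animals that never approach it get lower bounds.
6. Calculate the geometric mean ratio from the two newly immunized vaccine groups only. Claim equivalence only if its whole confidence interval fits within your margin.
7. Compare the old samples with their recorded values to detect drift or storage damage. If they agree, any gap between them and the fresh original-immunogen group points to cohort or lot. Never merge those groups.

If you cannot immunize with the original again, label the comparison exploratory.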